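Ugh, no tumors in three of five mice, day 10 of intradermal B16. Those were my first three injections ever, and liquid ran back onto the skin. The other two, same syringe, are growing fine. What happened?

Most likely the cells leaked out with that liquid. An intradermal dose is so small that a drop can be most of it, and two good tumors from the same syringe show that the cells were fine. Backflow is very common on first attempts, usually because the bevel isn't fully buried or the needle comes out too soon.

Next time, try this:

- Anesthetize the mouse, shave the site and stretch the skin taut.
- Use a 30G or 31G insulin syringe with your dose in 20 to 30 µl, mixing just before loading because B16 settles quickly.
- Enter bevel up, almost parallel to the skin, and advance 2 to 3 mm beyond the bevel. You should still see the needle through the skin.
- Inject slowly, looking for resistance and a tight, pale bleb. Easy flow without a bleb means you're too deep.
- Wait five to ten seconds before withdrawing, and don't press on the bleb.

Practice first with dye on a fresh carcass until you get five clean blebs in a row, and allow a couple of spare mice next time.

Keep checking those three until about day 21, since a partial dose can still grow late. Leave them out of timed comparisons, and use fresh mice instead of reinjecting, because the first exposure may have primed an immune response.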